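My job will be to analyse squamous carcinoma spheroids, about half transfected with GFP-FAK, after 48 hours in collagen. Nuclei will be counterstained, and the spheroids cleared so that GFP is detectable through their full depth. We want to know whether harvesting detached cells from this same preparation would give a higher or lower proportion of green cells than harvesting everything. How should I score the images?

The obvious worry is missing green cells in the core, but clearing gives me the full depth.

My instinct is to compare green and dark cells within each spheroid, which means using a reference that shares its surroundings with the treatment. Such a reference can respond too. With FAK, dark cells can make up most of the escapers, so an internal comparison could suggest that FAK restrains detachment when transfection actually promotes it.

To make that mistake, though, I would have to treat dark cells as showing what happens without FAK. Nobody is asking me that. We only want the composition of a harvest. If neighbours drive dark cells out, those cells really will be in the tube, and my count ought to include them.

I'll use the internal comparison. For each transfection, I'll calculate the green fraction among detached cells and among all cells, and report the difference as the expected enrichment or depletion.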